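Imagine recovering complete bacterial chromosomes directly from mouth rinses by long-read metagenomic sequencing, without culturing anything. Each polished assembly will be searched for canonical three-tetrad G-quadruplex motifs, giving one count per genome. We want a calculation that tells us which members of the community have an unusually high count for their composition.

A genome's count is approximately the sum of its windows' counts. Its expectation is therefore the sum of their expectations, which need not equal the value from pooled composition.

Estimate both by averaging counts over dinucleotide-preserving shuffles, first within 1-kb windows and then across whole contigs. Test the observed count against each mean. In oral bacteria, only about one genome-wide enrichment call in five survives locally.

This calculation cannot separate diffuse G-rich sequence from repeats or clusters, so disappearance doesn't establish chance origin. Give both results, with repeated motifs flagged.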